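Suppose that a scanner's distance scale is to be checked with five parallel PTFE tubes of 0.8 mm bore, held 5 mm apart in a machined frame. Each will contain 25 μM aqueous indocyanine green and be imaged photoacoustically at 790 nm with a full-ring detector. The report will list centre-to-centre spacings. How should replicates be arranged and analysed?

Replication cannot remove a bias, so first consider the dilute solute enclosed by a large area of solid. Weak attractions, summed over such a surface, can draw molecules out of solution and alter their signal. That is to be expected here. The dye adsorbs to PTFE and appears to aggregate, so each tube may image as a ring, with its peak nearer 800 than 780 nm. Anyone checking the wavelength scale could wrongly blame the laser.

This report, however, concerns distances. A ring lining the bore has the same centre as a disc filling it, and the dye absorbs strongly at 790 nm in either state. Adsorption leaves the answer unchanged.

Use the tubes as planned, and spend the replicates on positioning. Remount the frame several times, locate each tube's centre, and calculate the four spacings. Report their means and standard deviations across mountings against the known 5 mm.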